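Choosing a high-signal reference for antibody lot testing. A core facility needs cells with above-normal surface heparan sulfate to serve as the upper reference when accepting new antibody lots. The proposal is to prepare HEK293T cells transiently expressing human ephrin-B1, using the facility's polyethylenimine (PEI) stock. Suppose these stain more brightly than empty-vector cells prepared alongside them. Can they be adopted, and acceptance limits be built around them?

Problem: The comparison does not establish that the cells are above normal. PEI transfection reduces surface heparan sulfate staining in HEK293T cells, and ephrin-B1 transfectants outshine mock cells against this low background. Identical PEI doses are no protection, because simply counteracting the reagent would produce the same ranking. The upper reference could then be no brighter than an ordinary flask of cells.

Cause: PEI is a polycation that binds the negatively charged chains. It likely promotes endocytosis of the proteoglycans, which ephrin-B1 may slow, or else it blocks antibody access. The correction is the same either way.

Solution:

1. Prepare the candidate and its empty-vector control with Lipofectamine. This is the decisive change. As observed at the bench, that reagent preserves the staining of untreated cells.
2. Carry an untreated culture through the assay to define normal.
3. Resuspend the cells in PBS containing 1% BSA. Add a trusted lot of 10E4 at 10 μg/mL and hold at 4 °C for 30 minutes.
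4. Wash and label with FITC anti-mouse IgM. Prepare secondary-only controls for each condition.
5. Record at least 20,000 viable cells from every tube by flow cytometry.
6. Assay ephrin-B1 in separate samples. The two reagents give similar expression, and at similar expression an advantage seen only with PEI depends on the reagent.
7. Accept a candidate as a high reference only when its increase holds in this PEI-free preparation.

Decision: Expect ephrin-B1 cells to be indistinguishable from mock once Lipofectamine is used. On that result, reject them as the upper reference and base the lot acceptance limits on untreated cells and their secondary-only background.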